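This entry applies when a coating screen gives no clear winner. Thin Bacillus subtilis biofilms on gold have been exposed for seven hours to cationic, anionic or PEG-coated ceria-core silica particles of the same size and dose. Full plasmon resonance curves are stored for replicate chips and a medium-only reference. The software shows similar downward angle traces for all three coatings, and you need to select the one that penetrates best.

The usual practice is to pick the greatest angle increase, but matrix loosening can outweigh the particles' contribution for around eight hours. Tracking the waveguide feature is no remedy, as it can fade away during exposure.

Instead, fit the lowest reflectivity of each plasmon dip, leaving the curves unscaled. Plot its change since injection, minus the reference change. Particles near the gold make the dip shallower, so select the coating with the earliest, strongest persistent rise above chip-to-chip variation. Confirm your choice confocally, because validation is limited and restructuring also lifts the minimum.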